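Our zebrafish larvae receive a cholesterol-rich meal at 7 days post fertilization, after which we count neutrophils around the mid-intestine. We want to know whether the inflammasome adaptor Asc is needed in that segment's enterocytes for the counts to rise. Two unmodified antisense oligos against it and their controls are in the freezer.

1. On day 6, add plain morpholino to the water at 20 µM, with control-oligo siblings alongside. Egg injections fade too early, whereas pinocytic mid-intestinal enterocytes drink in a working dose without gavage or carrier, despite endosomal trapping.
2. Wait 24 hours, then feed with oligo still present, because persistence after washout is unknown.
3. Measure knockdown in that segment, since uptake stops there and few targets have been validated. Expect partial loss, so unchanged counts cannot exclude Asc.
4. Repeat with the second oligo to check specificity.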